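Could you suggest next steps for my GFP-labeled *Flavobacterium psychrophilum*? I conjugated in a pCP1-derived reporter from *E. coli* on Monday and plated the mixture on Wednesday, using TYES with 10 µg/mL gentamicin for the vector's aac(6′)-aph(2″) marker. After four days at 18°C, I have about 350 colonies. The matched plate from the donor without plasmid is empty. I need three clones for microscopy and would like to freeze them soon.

Go ahead and pick today. Hundreds of colonies would be doubtful on tetracycline-TYES, where recipients of this species can grow by days 6–7 without acquiring anything. You selected with gentamicin, your colonies arrived within the expected three to five days, and your control is clear, so that concern does not apply.

Restreak about six colonies on gentamicin alongside the parent, confirm the plasmid by routine extraction, and check fluorescence. Then freeze three confirmed clones. Your marker and mating protocol can stay as they are.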